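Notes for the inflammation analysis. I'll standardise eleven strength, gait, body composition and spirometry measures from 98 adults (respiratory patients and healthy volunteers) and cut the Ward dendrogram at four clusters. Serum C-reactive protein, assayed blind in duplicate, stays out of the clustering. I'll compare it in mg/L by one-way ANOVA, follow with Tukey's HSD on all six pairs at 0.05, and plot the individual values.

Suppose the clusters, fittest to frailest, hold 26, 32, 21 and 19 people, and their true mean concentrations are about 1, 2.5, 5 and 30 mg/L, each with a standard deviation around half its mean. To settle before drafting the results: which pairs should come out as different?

All four true means differ, but Tukey's test judges every pair against one pooled variance, and the standard deviations here are about 0.5, 1.25, 2.5 and 15 mg/L. Is that imbalance enough to change the findings? Weighting by degrees of freedom gives a pooled variance of roughly 45, or a standard deviation of 6.7 mg/L, with about 96% of that variance coming from the frailest cluster.

Any two of the three fitter clusters would therefore need to differ by roughly 4.6 to 5.1 mg/L to reach significance. Their true gaps are only 1.5, 2.5 and 4 mg/L. The first two will almost certainly be missed, and the third will pass only occasionally. Yet against those clusters' own spreads, the same gaps are about four to seven standard errors wide, and they will be visible in the plot. The frailest cluster sits at least 25 mg/L above the others and will clear the threshold easily.

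Because spread is proportional to the mean, taking logarithms should nearly equalise the variances. I'll change the plan now to ANOVA and Tukey on log concentrations, reporting ratios of geometric means. Games–Howell would serve if differences in mg/L are needed.

As originally planned, the test will most likely flag only the three pairs involving the frailest cluster. On the log scale, where even the smallest contrast is twofold, all six pairs should come out as different.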